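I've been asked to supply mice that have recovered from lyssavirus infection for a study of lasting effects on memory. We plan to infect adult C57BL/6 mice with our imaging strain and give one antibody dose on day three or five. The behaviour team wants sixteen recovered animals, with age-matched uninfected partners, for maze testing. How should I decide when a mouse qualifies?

The word "recovered" would rest on a treatment that is given once and then drains away. While such a brake is on, something that can still multiply may be silent, so absence of trouble says little about whether it's over.

If I hand over mice as soon as they outlast untreated ones, some may still have replicating virus. Poor maze performance from returning encephalitis would then be read as a lasting aftereffect, and deaths would shrink the cohort.

I have to allow that one dose may only postpone illness in these normal mice, however clean their first scans. Virus can reappear two to three weeks after dosing, and mice can die more than two months after infection. Since labs' findings are uneven, I'll check with a pilot at both dosing days. The earlier should yield more survivors, though a little evidence runs against that.

To qualify, a mouse will need four months of health, with no new or rising signal at the inoculation site, spine or brain. Healthy survivors can retain viral RNA even then, so I'll run brain quantitative RT-PCR after the maze work before describing any as cleared.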